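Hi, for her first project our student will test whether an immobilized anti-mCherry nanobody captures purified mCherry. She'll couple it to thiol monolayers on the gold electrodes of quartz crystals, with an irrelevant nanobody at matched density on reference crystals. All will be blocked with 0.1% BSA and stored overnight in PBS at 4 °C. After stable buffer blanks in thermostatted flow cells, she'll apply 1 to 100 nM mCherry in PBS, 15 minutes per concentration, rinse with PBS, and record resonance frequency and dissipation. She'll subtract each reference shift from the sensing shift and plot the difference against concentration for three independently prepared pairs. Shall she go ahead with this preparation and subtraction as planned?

The expected signal is large enough to measure. Assuming a few picomoles of active nanobody per square centimetre, capturing a 27 kDa protein would add roughly 50 to 100 ng per square centimetre. On a 5 MHz crystal that is about 3 to 6 Hz, and more with coupled water, against noise of a few tenths of a hertz in a typical thermostatted instrument.

Loss of BSA could in principle compete with that signal, since the running buffer contains none. But loosely held BSA has all night to come off, followed by further washing in the flow cell, and continued loss fast enough to matter over 15 minutes would show in the buffer blanks. Exchange of BSA for mCherry, or nonspecific sticking, should be similar on the identically blocked, density-matched reference. Nanobodies and thiol monolayers also ordinarily tolerate a night in cold PBS well.

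Changing solutions should contribute very little. Even 100 nM mCherry is only 2.7 micrograms per millilitre, far too dilute to alter density or viscosity appreciably, and shared temperature or buffer effects are removed by the subtraction. Coupled water affects the conversion of frequency to protein mass, but she doesn't need that conversion to show capture, and dissipation will reveal an unusually soft layer.

The lowest concentrations probably won't reach equilibrium. With a typical association rate constant of 100,000 to a million per molar per second, a tight binder at 1 nM takes tens of minutes to hours to fill, and delivery to the surface or losses to tubing may slow it further. At 100 nM, binding should take minutes or less. The plot will therefore show capture after successive 15-minute exposures, so its midpoint is not a dissociation constant, but her question is simply whether capture occurs.

None of these effects is likely to mimic or hide specific binding across three independent pairs. She should go ahead with the preparation and subtraction as planned.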